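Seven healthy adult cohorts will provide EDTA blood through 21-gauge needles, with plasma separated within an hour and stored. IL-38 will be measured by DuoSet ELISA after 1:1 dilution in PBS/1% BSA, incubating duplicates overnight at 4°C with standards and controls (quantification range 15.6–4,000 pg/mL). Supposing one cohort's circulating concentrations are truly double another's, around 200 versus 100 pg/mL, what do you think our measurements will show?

An IL-38 molecule in your sample first passes through the needle alongside red cells, a few of which may rupture. Their contents could in principle affect the assay, particularly haemoglobin with its peroxidase-like activity. But a 21-gauge draw normally causes little haemolysis, red cells are not a recognised major store of IL-38, and haemoglobin is washed away before the substrate goes in. To erase a 100 pg/mL difference, haemolysis would have to be substantial and concentrated in one cohort. Flagging visibly pink samples is enough.

The molecule then spends up to an hour beside living blood cells. They are unstimulated and have little time to make or consume much cytokine, while EDTA prevents clotting and inhibits metal-dependent proteases. After separation it waits in storage, which I take to be frozen under comparable conditions. Your higher cohort would have to lose half its detectable IL-38 while the other lost none for the difference to vanish, and nothing in this handling suggests that.

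Finally, it spends a cold night in half-strength plasma, with BSA limiting adsorption and ample time to bind the capture antibody. Plasma may give different recovery from the buffer standards, but a shared proportional error leaves the ratio intact. Antibodies that bridge the assay reagents could inflate some donors' readings, so unusually high values deserve a repeat with blocking IgG, although a minority of such donors should have little effect on the cohort medians.

I would expect your measurements to show the roughly twofold difference. The wells will contain about 100 and 50 pg/mL, both comfortably within your quantification range, giving about 200 and 100 pg/mL after correction for dilution. Incomplete recovery might lower both figures somewhat, but the higher cohort should still read about double the lower.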